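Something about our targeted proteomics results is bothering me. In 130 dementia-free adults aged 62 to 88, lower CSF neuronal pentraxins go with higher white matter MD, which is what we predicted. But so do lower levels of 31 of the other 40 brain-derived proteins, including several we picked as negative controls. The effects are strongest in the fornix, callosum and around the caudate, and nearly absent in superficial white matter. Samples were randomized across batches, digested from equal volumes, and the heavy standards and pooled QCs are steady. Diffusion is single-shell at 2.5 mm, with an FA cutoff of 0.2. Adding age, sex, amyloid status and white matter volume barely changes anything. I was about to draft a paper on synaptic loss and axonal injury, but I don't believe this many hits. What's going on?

I suspect ventricular enlargement is driving both measurements. Larger CSF spaces tend to go with lower concentrations of many brain-derived proteins, possibly through dilution or altered turnover. They also put more CSF into 2.5 mm voxels beside the ventricles, raising MD exactly where your effects are. CSF diffusivity is about four times that of white matter, so a little is enough. An FA cutoff of 0.2 doesn't remove that contamination, and white matter volume doesn't capture ventricular size.

- Start by segmenting the ventricles on T1. Regress log ventricular volume on intracranial volume and plot the standardized residual against MD and the panel's first principal component. Then add it to your models for each protein and region, using the same participants. I'd expect most hits to shrink. Report both coefficients with confidence intervals and the percentage attenuation, since lost significance alone may just reflect lower precision.
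- Erode the masks to stay one or two voxels from CSF, and set the fornix aside, since it is too thin to clean up. Single-shell free-water correction is poorly constrained, so use it only as a sensitivity check.
- Adjust the pentraxins for overall protein level, using the median of your standardized negative controls. Steady QCs don't rule out this shared biological variation.

If the association persists away from the ventricles, check periventricular hyperintensities too, since they raise MD and accompany enlargement. Also repeat the models without anyone who has mild cognitive impairment.

Hold the draft for now. If the pentraxins survive these checks while the controls fall away, you have a much stronger paper. If everything disappears, you can't separate synaptic loss from atrophy and CSF volume here, which is still worth publishing. It wouldn't prove artifact, because enlargement also reflects real neurodegeneration and adjustment may remove true signal.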